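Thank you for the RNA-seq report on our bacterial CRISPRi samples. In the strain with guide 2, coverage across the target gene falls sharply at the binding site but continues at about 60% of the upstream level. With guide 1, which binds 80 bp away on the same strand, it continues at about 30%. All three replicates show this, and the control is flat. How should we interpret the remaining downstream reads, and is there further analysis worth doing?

The downstream reads most likely reflect incomplete blocking, with polymerase passing dCas9 or transcribing while the site is empty. Guide 1 is the stronger block, at roughly 70% versus 40%, although RNA stability also affects these figures.

Three checks are worthwhile:

- Recalculate downstream coverage from sense-strand reads, using the same window beyond both sites and normalising to the control. This gives the actual knockdown.
- Look for reads spanning each site, which support readthrough. A downstream rise would suggest a separate start, though your flat control makes that unlikely.
- Check any downstream operon genes for polar effects.

I'd use guide 1 for further work. If you need stronger repression, increase dCas9 or guide expression, or try a site nearer the promoter, and confirm by RT-qPCR.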